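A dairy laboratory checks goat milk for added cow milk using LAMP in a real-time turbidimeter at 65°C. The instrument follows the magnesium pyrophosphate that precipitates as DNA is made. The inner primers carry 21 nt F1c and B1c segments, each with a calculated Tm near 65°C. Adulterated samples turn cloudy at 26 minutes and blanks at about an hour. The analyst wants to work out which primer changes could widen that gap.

Turbidity reports any DNA synthesis, so the gap reflects competition between target amplification and primer-derived amplification.

Target amplification requires F1c and B1c to pair with complements on their own strands. A two-strand calculation gives Tm = ΔH°/(ΔS° + R ln C), in kelvin, where C is the concentration of the excess strand. Tethering raises the effective concentration, and hence Tm. A stem designed for 65°C is therefore probably longer than necessary, while its extra bases may encourage misfolding and primer interactions. Yet around 10 nt, amplification tends to slow.

This suggests an intermediate optimum without locating it. Shorten both segments from their 5′ ends to about 17, 15-16, 14 and 12 nt, with calculated stem Tm near 57, 52, 47 and 40°C. Hold the remaining sequences constant and check for dimers. Record replicate positives and blanks for 90 minutes, grade pairs by their worst blank, and select the fastest in the cleanest grade.

Experimental support is narrow, so confirm with about 20 negatives and cow milk serially diluted in goat milk.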